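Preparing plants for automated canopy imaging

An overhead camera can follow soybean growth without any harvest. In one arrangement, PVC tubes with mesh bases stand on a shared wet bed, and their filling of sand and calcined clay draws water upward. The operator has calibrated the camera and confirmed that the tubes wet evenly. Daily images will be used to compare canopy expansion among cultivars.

A calibrated camera cannot distinguish a slow cultivar from one hindered by its container. Bare PVC can stunt wick-watered soybean and keep its roots shallow, so line every tube with polyethylene, open below, although no roots will be extracted. The evidence is narrow, and replicated tubes with and without liners will show whether shoot mass and rooting depth differ locally.

Even wetting does not prove the clay suitable, either. Before imaging begins, grow a batch to maturity in the chosen product, and replace it if it produces necrotic leaves or early deaths.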